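This method is for choosing an affinity resin to purify recombinant IgG with constant regions from a bat or another poorly studied species. Following serum purification results can wrongly rule out protein A. Serum IgG from the flying fox family can prefer protein G, yet recombinant black flying fox (Pteropus alecto) IgG1 purifies on either resin, with similar gel and size-exclusion profiles. Protein A material also binds antigen at least as well in ELISA, although similar quality does not imply equal yield.

This IgG1 probably binds both resins because its Fc keeps most of the residues that contact them in human IgG1. One possible explanation for the serum preference is that serum contains other subclasses that favour protein G. Alternatively, IgG1 itself may prefer protein G while binding protein A well enough to give clean product.

For black flying fox IgG1, use protein A. One way to run the column is to load clarified supernatant, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Check the elution buffer's actual pH, since acetate buffers weakly there. Keep the flow-through so that you can detect and recover unbound antibody. Expect bands near 50 and 25 kDa on a reducing gel and a size-exclusion peak matching human IgG1.

Recovery on both resins holds for this IgG1 made in CHO cells with a kappa light chain and mouse or human variable regions. If you change to a lambda chain, native bat variable regions or another expression host, start with protein A and examine the flow-through before scaling up.

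For another subclass or species, load equal volumes of supernatant onto small protein A and protein G columns, staying below capacity. Compare heavy chain in the load, flow-through and eluate, then compare antigen binding at equal amounts of intact IgG. The first resin to try is one whose contact residues are largely conserved when you align your construct's own Fc with human IgG1, but let measured recovery decide.

Protein G is the right choice when substantial antibody passes through protein A but is retained on protein G, and it is a reasonable starting point for total IgG from flying fox serum. One suitable eluent is 100 mM glycine, pH 2.7. By default, use protein A for recombinant black flying fox IgG1, and compare both resins at small scale for any other unfamiliar Fc.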